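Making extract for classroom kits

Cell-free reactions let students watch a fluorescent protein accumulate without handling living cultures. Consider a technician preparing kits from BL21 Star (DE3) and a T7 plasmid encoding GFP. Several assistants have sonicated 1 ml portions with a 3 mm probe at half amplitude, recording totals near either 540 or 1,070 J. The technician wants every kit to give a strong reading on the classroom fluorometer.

These portions need different finishing steps, because sonication energy determines whether a warm incubation, called run-off, is useful. Clarify all of them at 12,000 × g for 10 minutes at 4°C. Those given about 540 J/ml can go straight into liquid nitrogen. Those given twice as much have lost activity, and treating them identically would produce dimmer kits. Warm their supernatants to 37°C for an hour and centrifuge again before freezing. The extent of recovery is not well established, so check the fluorescence from both lots before packing.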